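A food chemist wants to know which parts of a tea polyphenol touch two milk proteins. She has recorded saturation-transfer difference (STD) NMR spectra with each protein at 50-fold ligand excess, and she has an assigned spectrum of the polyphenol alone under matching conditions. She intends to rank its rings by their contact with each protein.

Binding shifts a proton by Δω (rad/s). Fast exchange at rate k adds roughly pΔω²/(πk) to its linewidth, where p is the bound fraction. Because Δω is squared, contact protons can broaden beyond detection despite excess ligand. Their STD disappears, and normalization awards 100% to a survivor.

Therefore, first overlay each unfiltered off-resonance spectrum on the free polyphenol's. If particular signals broaden severely only with protein, omit that protein's percentage map. Mark them as probably involved, with unmeasurable STD, and read them qualitatively alongside the surviving STD signals.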